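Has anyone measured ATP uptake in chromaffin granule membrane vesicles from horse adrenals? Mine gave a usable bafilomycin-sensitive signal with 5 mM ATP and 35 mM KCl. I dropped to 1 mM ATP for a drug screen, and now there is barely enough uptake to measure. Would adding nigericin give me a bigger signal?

Lower the chloride first. Its optimum rises and falls with ATP, so your change probably deepened chloride inhibition. Lost membrane potential does not explain that inhibition, and nigericin will not reverse it.

Try 5 mM chloride, replacing the rest with acetate. That figure comes from cattle, so confirm it by titrating from 0 to 100 mM, with close spacing below 20 mM and matched bafilomycin blanks. Retune whenever you change ATP. Also keep out sulfate, phosphate and phosphoenolpyruvate, which inhibit uptake themselves, and check your drugs' counterions.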